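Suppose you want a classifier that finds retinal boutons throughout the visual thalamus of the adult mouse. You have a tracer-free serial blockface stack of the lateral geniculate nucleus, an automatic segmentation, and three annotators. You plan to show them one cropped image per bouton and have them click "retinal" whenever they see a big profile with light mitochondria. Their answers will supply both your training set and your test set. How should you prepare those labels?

Give your annotators the whole bouton to scroll through. In this material, interneuron dendritic terminals, the F2 boutons, overlap retinal ones in volume, and some have pale mitochondria. Label by appearance and your classifier can learn that confusion, while a test set with the same mistakes rewards it.

So let pallor nominate candidates, small ones included. Then have the annotators follow every pale or doubtful bouton section by section and ask whether it receives a synapse as well as making one. If it does, its label is F2. They must see parallel membranes and docked vesicles on the sending side in two or more adjacent sections, because retinal boutons often carry adhesion junctions. A clipped bouton showing no input stays unresolved.

Labs get differing results here, so test your own stack. On triad-bearing dendrites, score a set of complete boutons by pallor, have a second person independently reclassify those receiving synapses, and see how far the retinal fraction moves. Then train on the screened labels, and name your output class "putatively retinal."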